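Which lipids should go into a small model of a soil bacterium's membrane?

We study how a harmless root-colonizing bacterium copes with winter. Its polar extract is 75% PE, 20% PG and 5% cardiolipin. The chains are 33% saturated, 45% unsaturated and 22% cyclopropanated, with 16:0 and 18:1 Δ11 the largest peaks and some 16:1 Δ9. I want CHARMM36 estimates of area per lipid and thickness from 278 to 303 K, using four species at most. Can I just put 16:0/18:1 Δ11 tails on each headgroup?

Best answer: A natural extract owes its fluidity both to its share of kinked chains and to their variety in length and kink position. Your proposal loses some of each. It raises saturation from 33% to 50%, which risks partial gelling in the cold. Even with that corrected, having Δ11 as the only double bond can leave the bilayer too tightly packed. A kink nearer mid-chain disturbs packing more and can make up for the missing variety.

1. Confirm that your three chain totals include every minor peak.
2. Use oleoyl (18:1 cis-Δ9) for the unsaturated class, even if your organism makes none, and cy17:0 cis-9,10 for the cyclopropanated class.
3. Begin with a recipe meant for E. coli: 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin carrying one cy17:0, two 16:0 and one oleoyl.
4. Adjust until headgroups and chains both match. Each class's fraction is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains, four for cardiolipin. For you, 60% POPE, 15% dioleoyl PE, 20% of that PG and 5% of that cardiolipin gives 70 saturated, 95 unsaturated and 45 cyclopropanated chains per 100 lipids, close to your targets. The species with no saturated tail are what make this possible.
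5. Simulate this and the full composition at several temperatures, with microsecond replicates at 278 K. Compare the values and slopes of area, thickness and the fraction of trans tail dihedrals. A bend at the cold end signals ordering.

Don't skip the last step. Support for the swap comes from simulations, results differ between labs, and your extract may behave differently. Any benefit is structural, so keep the full composition for permeability, compressibility or lipid sorting around proteins.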